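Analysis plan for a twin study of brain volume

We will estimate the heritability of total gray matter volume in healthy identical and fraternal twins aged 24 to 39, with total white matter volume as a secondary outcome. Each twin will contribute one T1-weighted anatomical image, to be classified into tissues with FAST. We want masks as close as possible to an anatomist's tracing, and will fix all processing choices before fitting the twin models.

Standard MNI priors will be excluded at every stage. Initializing FAST with them reduces overlap with manual labels below that of a run without priors, and cohort averages made from such runs inherit part of the error.

Processing will have three stages.

1. All brains will be extracted, bias-corrected and classified without priors, and their partial volume maps retained.
2. Twins will be assigned to five-year age bands regardless of zygosity. Each band's scans will be intensity-scaled, rigidly aligned and averaged. Nonlinear registration and averaging will be repeated until the root mean square change between templates plateaus. The tissue maps will then be warped with the final transforms and averaged.
3. Each twin will be reclassified using the band's maps (`-A`) and their transform to that twin (`-a`). We will set `-P` to retain them in the final classification, because matching for age offers no clear advantage when used only to initialize.

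The third stage improves gray matter overlap over the first, without a clear improvement for white matter. With gray matter as the primary outcome, third-stage volumes will enter the heritability models.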